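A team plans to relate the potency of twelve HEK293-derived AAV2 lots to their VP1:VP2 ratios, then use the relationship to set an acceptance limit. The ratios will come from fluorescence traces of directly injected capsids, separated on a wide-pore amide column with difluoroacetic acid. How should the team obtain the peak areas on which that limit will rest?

A fluorescence detector adds together the light from everything eluting at a given moment. Let VP1 and VP2 contribute areas a and b, and let a net fraction f of VP1 fall within VP2's integration window. The reported areas are then (1 − f)a and b + fa, giving

reported ratio = (1 − f)a / (b + fa).

The transfer lowers the numerator and raises the denominator together. For illustration, with equal areas, moving one third of VP1 halves the ratio. The sum remains a + b, so checking the total reveals nothing, and replicates simply repeat the transfer.

Recovering a/b therefore requires making f small through better separation. On this system, the customary 60 °C produces enough overlap to roughly halve the ratio and sometimes reverse the ranking, which would build a separation error into the acceptance limit. At 25 °C, the peaks are almost baseline separated and f is small.

The team should measure all twelve lots at 25 °C, divide each VP1 area by its VP2 area, and set the limit from those ratios.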